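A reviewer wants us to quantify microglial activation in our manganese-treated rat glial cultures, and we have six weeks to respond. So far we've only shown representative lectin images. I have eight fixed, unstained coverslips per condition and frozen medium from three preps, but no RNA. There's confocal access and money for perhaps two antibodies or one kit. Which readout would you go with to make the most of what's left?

I'd buy rabbit anti-Iba1 and mouse anti-rat CD68 (clone ED1), and make CD68 signal per microglial cell the main readout. That pair also gives you cell number and morphology, and ties the response to microglia, which medium from a mixed culture can't. Take totals from Iba1, because isolectin B4 can miss ramified cells among astrocytes, making activation look like an increase in number.

1. In week one, use one coverslip per condition to test the staining, and a spare control for secondaries alone. Block in 5% serum with 0.1% Triton, then try Iba1 at 1:500 and CD68 at 1:200 overnight at 4°C, followed by cross-adsorbed secondaries and DAPI.
2. Stain six per condition in one batch, ideally two from each prep, and keep the rest in reserve.
3. Code the slides and choose about ten fields each using DAPI alone. Take short 40x z-stacks at fixed, unsaturated settings, aiming for at least 100 microglia per condition per prep.
4. Measure background-subtracted CD68 intensity within each Iba1 outline, plus cell area, circularity and cells per square millimeter. Cultured microglia often express CD68 at baseline, so intensity is more informative than percent positive. Count total and condensed nuclei too, because manganese toxicity can round cells up and mimic activation.
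5. Average within each prep and plot the paired values, with preps as your n. If the coverslips all came from one prep, you'll need more cultures.

If your lectin is isolectin B4 and you have a channel free, add it in calcium-containing buffer and report the fraction of Iba1-positive cells that are round and lectin-bright. That puts a number on your existing images and shows whether the lectin missed cells in your controls.

I'd choose a rat TNF-alpha ELISA instead if the reviewer specifically wants inflammatory output, or your paper claims it. Run the medium in duplicate, starting undiluted. It's the riskier purchase, because manganese alone often releases little cytokine and mainly amplifies responses to stimuli such as LPS. If you can borrow Griess reagent, nitrite is a nearly free extra, though it may also be undetectable.

If you can, start a fresh culture now with an LPS positive control, which will make a negative result interpretable. In the response, describe the specific changes you measured, since CD68 reflects lysosomal content rather than cytokine release.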